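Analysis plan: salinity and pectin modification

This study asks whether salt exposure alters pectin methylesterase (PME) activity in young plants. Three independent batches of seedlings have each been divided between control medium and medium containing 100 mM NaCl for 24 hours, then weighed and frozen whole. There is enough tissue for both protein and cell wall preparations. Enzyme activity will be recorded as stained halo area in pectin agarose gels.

Comparing the groups on one gel could miss a response, because extraction replaces the ionic environment through which salt appears to stimulate existing PME. We will therefore analyze three outcomes separately.

Direct activation is the primary outcome. We will extract in 500 mM KCl without NaCl and split every extract between gels supplemented with water or 100 mM NaCl. Wells will receive 5 µg protein in equal buffer volumes, with boiled controls on each gel type. After overnight incubation at 37°C and ruthenium red staining, we will compare areas within each extract. The gel buffer already supplies about 100 mM sodium, so a dose series will establish the effect size.

Extractable activity will be compared between plant groups on unsupplemented gels.

Wall modification will be assessed by spotting hot-water extracts of alcohol-insoluble residue, at 5 µg sugar per spot, and probing for de-esterified pectin with 2F4 and LM18.

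Larger halos with salt, unchanged extractable activity and stronger wall signals would support activation of existing enzyme. Activation inside the plant will remain an inference, with no tissue or isoform identified.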